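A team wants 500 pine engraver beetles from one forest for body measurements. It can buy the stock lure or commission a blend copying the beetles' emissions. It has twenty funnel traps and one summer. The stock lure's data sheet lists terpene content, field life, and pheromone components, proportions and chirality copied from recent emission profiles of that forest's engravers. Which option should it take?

Model answer: Buying a standard attractant for a particular population invites caution, since signals vary geographically and a poor copy can cost most of the catch. This probably explains why, for New Brunswick spruce beetles, the frontalin-based Atlantic lure catches several times fewer than a locally matched blend of MCOL, seudenol and spruce terpenes.

For that to happen, however, the product must differ from what the target population emits. Here it was copied from the very population to be trapped, down to proportions and chirality. A commissioned blend would reproduce the same profile, so there is no gap for it to close.

The team should buy the stock lure, hang its traps at normal spacing, replace the lures at the stated interval, and collect until it has its 500 beetles.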